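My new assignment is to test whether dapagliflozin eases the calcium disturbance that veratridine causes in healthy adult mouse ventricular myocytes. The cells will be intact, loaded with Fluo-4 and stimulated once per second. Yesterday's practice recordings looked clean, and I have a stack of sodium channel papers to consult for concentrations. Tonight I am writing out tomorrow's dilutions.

I should start veratridine near 20 nmol/L and titrate against the number of unpaced transients, which I expect within minutes. Beating cells accumulate sodium, and then calcium, through just a few modified channels. The micromolar doses in channel papers could therefore overshoot a hundredfold or more, causing overload beyond rescue. Since the starting figure is only lightly supported, I will check it by counting events in continuous 50-second windows. Regular cells get slightly more, and any drift toward hypercontracture means using less. Dapagliflozin goes in once I have sustained events in surviving cells.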